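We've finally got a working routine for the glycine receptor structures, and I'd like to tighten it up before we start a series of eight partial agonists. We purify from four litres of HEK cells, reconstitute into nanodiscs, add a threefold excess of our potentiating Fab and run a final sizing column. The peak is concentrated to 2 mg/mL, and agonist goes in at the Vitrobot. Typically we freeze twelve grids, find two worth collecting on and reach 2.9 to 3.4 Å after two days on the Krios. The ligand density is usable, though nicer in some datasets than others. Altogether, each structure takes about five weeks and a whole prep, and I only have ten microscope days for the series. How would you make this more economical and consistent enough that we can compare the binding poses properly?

I'd make one or two large batches of receptor in nanodiscs, sized without Fab, freeze all eight agonists side by side, and take only screened grids to the Krios. Twelve grids use under 0.1 mg at your concentration, so roughly 1 mg of final receptor should cover the series. The tighter limit is microscope time, since your current routine would need sixteen days.

- Test whether the receptor survives flash freezing, using SEC and a cryo grid. If so, store single-use aliquots. Otherwise, make all the grids within a day or two of sizing. Keep to one lot each of lipid, scaffold and Fab.
- Premix the agonist for a fixed time, say 30 minutes on ice, because variable occupancy could explain your uneven density. Aim for at least 20 times the EC50, often 10 to 20 mM for weak agonists, with matched pH and solvent. This favours equilibrium states, so keep a short, timed addition if you need to limit exposure.
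- Add the Fab after the agonist, in slight excess over its sites and for a fixed time. A potentiator added first may shut empty pockets and keep agonist out, even if it binds far from them. Yours may not, so check an old map without symmetry for closed but empty pockets on the subunits it touches, and compare with agonist added first.
- Spend one aliquot improving grid yield. Compare blot times and try 3 to 4 mg/mL, adding fluorinated octyl maltoside if orientation is limiting. Then freeze about six grids per ligand and screen on another microscope if possible.
- Reprocess the first day of an old dataset now. If the pose is still clear, budget one day per ligand and two in reserve, using beam-image shift for throughput. If it isn't, do the five most informative ligands properly.
- Process everything alike, classifying states and checking each pocket's density before imposing symmetry. Compare poses within the same state at matched resolution, aligned on the extracellular domain. Independently processed halves of one dataset will show how small a difference you can trust.

The main scientific risk is the potentiating Fab, which may push different partial agonists towards the same conformation. Measure their responses with and without it first. If you want to explain efficacy, consider omitting it throughout, provided you don't need it for alignment or subunit identification. Otherwise, use one reserve day for a control without it.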